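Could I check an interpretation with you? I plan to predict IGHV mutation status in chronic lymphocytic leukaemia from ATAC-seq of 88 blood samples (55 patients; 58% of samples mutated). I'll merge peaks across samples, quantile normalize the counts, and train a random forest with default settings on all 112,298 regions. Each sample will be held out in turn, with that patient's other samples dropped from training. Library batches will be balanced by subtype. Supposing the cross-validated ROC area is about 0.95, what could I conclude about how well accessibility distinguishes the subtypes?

My first thought is that 112,298 features and only 55 patients invite chance fits. A forest can certainly memorize noise, but noise won't predict an unseen patient. Inflation needs leakage, and you exclude the held-out patient's other samples and do no label-based feature selection or tuning. Peak merging and quantile normalization see every sample but no labels, so their contribution should be tiny.

Next I ask what the handling does to these cells. Cell isolation retains some normal leukocytes, any freezing or delay stresses fragile CLL cells, and Tn5 also cuts mitochondrial DNA and DNA from dead cells. To produce an area of 0.95, those effects would have to track IGHV status almost perfectly. With balanced library batches, and blood usually dominated by the leukaemic clone, I expect them mainly to add noise.

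I would conclude that accessibility distinguishes the subtypes very well in unseen patients from this population. A random mutated sample would outscore a random unmutated one about 95% of the time, which is different from 95% accuracy. The uncertainty is roughly several hundredths and reflects 55 independent patients. The result doesn't establish causation, and performance in another laboratory would need an external cohort.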